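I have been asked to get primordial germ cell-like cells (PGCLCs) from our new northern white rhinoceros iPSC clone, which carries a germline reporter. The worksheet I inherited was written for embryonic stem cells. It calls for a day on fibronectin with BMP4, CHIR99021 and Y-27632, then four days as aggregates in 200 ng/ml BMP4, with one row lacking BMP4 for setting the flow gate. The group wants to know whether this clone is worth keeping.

A quick run of this worksheet could condemn a good clone. The gating row has already seen BMP4 and a WNT agonist, and in some lines further BMP4 then suppresses PGCLC formation. That row might hold my best cells, and I would be defining them as background.

I will keep the 24-hour preinduction and compare 0, 10, 50 and 200 ng/ml BMP4 in the aggregates, with equal replication. Zero is a real contender, and the curve may fall from the very start. My gates will come from undifferentiated cells and reporter-free cells.

On day 4 I will judge each dose by percentage and by yield, meaning positive fraction times live cells per aggregate. Sorted cells must express SOX17, TFAP2C, POU5F1 and NANOS3, with reduced SOX2. Only then can I judge the clone.

The evidence for omitting BMP4 is thin, so I will repeat the series independently. If zero wins, that will not make BMP dispensable. The first day may have supplied enough, although that explanation is unproven.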